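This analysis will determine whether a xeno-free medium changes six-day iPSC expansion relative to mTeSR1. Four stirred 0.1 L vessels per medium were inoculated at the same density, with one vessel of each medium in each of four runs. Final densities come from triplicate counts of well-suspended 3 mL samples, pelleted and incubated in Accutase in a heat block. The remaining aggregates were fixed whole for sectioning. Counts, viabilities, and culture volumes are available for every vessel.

Expansion is normally calculated from final cell counts, which can understate growth if they follow stirred enzymatic dissociation in a new medium, even when viability is good. These counts came from unstirred samples, and no vessel underwent dissociation, so that flaw does not apply and the standard calculation will be used.

Counts will be corrected for sample concentration, multiplied by culture volume, and expressed as final viable cells over viable cells seeded. Log expansion will be compared between media, paired by run, and reported as a geometric mean ratio with a 95% confidence interval.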